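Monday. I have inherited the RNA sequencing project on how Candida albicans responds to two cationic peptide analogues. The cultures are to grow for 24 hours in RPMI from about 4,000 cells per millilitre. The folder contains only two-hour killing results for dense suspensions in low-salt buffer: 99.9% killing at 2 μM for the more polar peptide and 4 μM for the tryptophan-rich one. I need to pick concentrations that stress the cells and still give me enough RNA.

My first thought is to allow tenfold for the salt in RPMI, giving 20 and 40 μM. But that assumes both peptides suffer equally. If the tryptophan-rich one tolerates salt, my much smaller inoculum, longer exposure and gentler endpoint could cancel its penalty. Then 4 μM might already stop growth, and 40 would leave me nothing to extract. The polar one could need around thirty times its buffer value, reversing their order.

So I need some idea of salt tolerance first. Hydrophobicity and aromatic residues are only hints. I will see whether each peptide still kills in phosphate-buffered saline and, if the spectrometer is free, whether circular dichroism shows more helix as salt increases.

What matters most is a pilot in RPMI with my actual inoculum for the full 24 hours. I will run twofold dilutions from about 0.4 to 100 μM, read XTT reduction and find where each peptide cuts activity by 90%. I will begin at a quarter to a half of that, adjusting along the curve for enough biomass.

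If there is no time for a pilot, I will try a quarter to a half of the buffer value for the probably tolerant peptide, which is 1 to 2 μM. For the probably sensitive one I will try 8 to 15 times, or 16 to 30 μM. Both ranges are extrapolated guesses.

Either way, a dilution plate goes in beside the flasks. Nothing gets sequenced until I see substantial growth, less than in controls, with most membranes intact.

I should remember that the evidence is slim, the structural explanation is correlational, and these fractions have not been validated for transcriptomics. If the project moves to dense cultures, biofilms or plasma, I must find the doses afresh.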